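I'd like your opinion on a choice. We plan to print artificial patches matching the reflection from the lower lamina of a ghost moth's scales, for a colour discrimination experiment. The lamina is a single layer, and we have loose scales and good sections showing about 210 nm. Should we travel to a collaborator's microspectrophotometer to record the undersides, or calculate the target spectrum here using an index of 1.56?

The second route swaps the property you need for a theoretical forecast of it. Even with excellent structural data, a simplified theory can yield a convincing curve in the wrong place, and nothing in the calculation warns you.

Your forecast would peak at 437 nm at normal incidence. If the real peak is nearer 500 nm, you would print violet-blue patches to imitate a blue-green surface, and test the wrong stimulus.

I would make the trip. In some butterflies, lamina peaks and troughs turn up 40–80 nm redder than sections predict, just as if the layer were 20–25 nm thicker. This isn't down to tilt or metal coating, and we don't know what produces it. Results vary from lab to lab, and I can only suspect it in your moth. Record several scales and match the patches to those spectra. If you want to calculate future targets, also section measured scales of several thicknesses, include the objective's cone in the calculation, and fit a wavelength offset. Trust it once it predicts scales you didn't use.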